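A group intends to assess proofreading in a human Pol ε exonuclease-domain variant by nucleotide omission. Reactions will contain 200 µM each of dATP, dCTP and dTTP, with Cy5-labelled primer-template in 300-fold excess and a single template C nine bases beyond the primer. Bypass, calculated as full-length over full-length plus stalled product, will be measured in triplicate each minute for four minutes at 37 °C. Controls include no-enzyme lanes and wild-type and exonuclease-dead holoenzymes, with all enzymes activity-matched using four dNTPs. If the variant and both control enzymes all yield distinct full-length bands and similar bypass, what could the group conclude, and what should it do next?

With DNA in 300-fold excess, visible product requires each enzyme to visit many templates, and early in the reaction a released product is seldom revisited. Bypass therefore mainly reflects a race at the template C between moving on and dissociating. Proofreading should affect that race if moving on requires a mismatch and excision has time to act.

The first condition depends on nucleotide purity. The three supplied nucleotides total 600 µM, and the polymerase prefers a correct nucleotide by roughly ten thousand to a million times. Between about 0.6 and 60 nM dGTP would thus compete equally with all misinsertion, which corresponds to contamination of only one to a hundred parts per million. Deamination of dATP can also supply dITP, which pairs with C. Since each template needs just one such insertion, traces could produce a distinct full-length band that largely escapes proofreading.

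The second condition depends on concentration. At 200 µM, the next correct nucleotide is well above typical cellular levels and favours extension of a mismatch over its removal. This could narrow the difference between enzymes even with pure reagents. Both explanations are plausible, and the bands cannot distinguish them. Unequal polymerase activity is already controlled by matching, while no-enzyme lanes reveal substrate artefacts but say nothing about nucleotide purity.

The decisive comparison is between wild-type and exonuclease-dead enzyme. Their excision rates should differ by orders of magnitude, yet their bypass is similar. The assay consequently has no demonstrated range within which to place the variant, and neither normal nor defective proofreading can be inferred. More replicates would preserve the same ambiguity.

The group should next measure excision directly, following all three enzymes on a labelled primer-template with a preformed terminal mismatch and no dNTPs, which removes both complications. If wild type shortens the primer and the dead enzyme does not, the variant's relative rate measures its exonuclease function. If the controls still agree, the preparations are suspect and should be replaced before the variant is classified.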